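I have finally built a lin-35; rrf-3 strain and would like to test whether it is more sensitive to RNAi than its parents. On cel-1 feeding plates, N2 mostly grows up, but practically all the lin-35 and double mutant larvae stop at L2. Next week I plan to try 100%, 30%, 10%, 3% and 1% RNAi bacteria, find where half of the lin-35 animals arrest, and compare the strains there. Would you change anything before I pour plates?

Use 100%, 85%, 75%, 67% and 50% RNAi culture for your five mixtures, with 67% as the leading candidate. Be prepared for lin-35 to lose nearly all its arrest when just a third of the cel-1 culture is replaced. Arrest probably requires knockdown past a threshold that this clone only narrowly reaches. Your step from 100% to 30% could jump over every useful dose and leave even the double unaffected.

Grow cel-1 and empty-vector bacteria in parallel and adjust them to the same optical density. For each milliliter of mixture, take 1,000, 850, 750, 670 or 500 µL of cel-1 culture and make up the rest with vector. Seed equal volumes and run the pilot on lin-35, along with the double if you can spare plates.

Drop the search for half-maximal arrest. You are asking only whether the double is higher, so take the strongest mixture at which about 5–20% of lin-35 larvae arrest. Should arrest plunge between two mixtures, put the double on the weaker one or add a mixture between them. You need doses under 50% only if lin-35 still arrests heavily at 50%. Please don't skip this pilot, because the window is inferred from very little data and your induction conditions could move it.

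For the real comparison, put lin-35, rrf-3 and the double on plates seeded together, since slight batch differences could imitate enhancement. Give each strain vector-only plates too. Work at 20°C, because high temperatures can arrest lin-35 larvae without RNAi. If all three strains are almost unaffected, or almost all arrested, change the dose before concluding anything.

Finally, repeat the comparison with an inherently weak clone such as myo-2, scoring L1 arrest. A double that exceeds both parents is more sensitive, but that supports separate pathways only if both alleles are null.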